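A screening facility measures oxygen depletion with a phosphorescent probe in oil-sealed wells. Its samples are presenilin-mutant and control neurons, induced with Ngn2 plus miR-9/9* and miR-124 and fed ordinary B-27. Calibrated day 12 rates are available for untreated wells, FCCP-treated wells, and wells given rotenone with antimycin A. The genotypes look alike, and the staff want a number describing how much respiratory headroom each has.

Call the three rates per cell U, F and N, respectively. Each includes nonmitochondrial consumption, which N measures alone. Basal respiration is therefore U − N, maximal respiration is F − N, and spare capacity is

S = (F − N)/(U − N).

Now suppose the mutation lowers S through oxidative stress that goes unbuffered during culture. Ordinary B-27 provides several scavengers, so little stress remains, and S(control) − S(mutant) can approach zero despite a real susceptibility. No arithmetic on these rates can recover a difference that never developed.

It follows that the principal comparison must use less protection. Feed both genotypes 2% B-27 minus antioxidants from day 5, changing it every three days. If controls suffer, shorten the withdrawal for all lines equally.

The difference also needs time to develop. It may emerge by day 12 with these microRNAs, but only by day 20 without them, so measure at both ages.

The buffering premise is likely but unproven, and experience elsewhere is mixed. Test it by checking whether the genotype gap shrinks in matched wells given complete B-27.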